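Because a protein's functions share working parts, breaking one often damages its neighbour.

Certain mutations in the channel ASIC3 stop amiloride from shifting its desensitization, a shutdown caused by acid. That suggests lost drug binding. However, they change desensitization even without the drug, so the shutdown machinery may be what is broken.

ATG2A links membranes and carries lipids across the gap. Its "transfer-deficient" mutants can be poor linkers too, so their failure to rescue cells cannot be pinned on transfer. Each interpretation overlooks a second defect.

**Exercise**

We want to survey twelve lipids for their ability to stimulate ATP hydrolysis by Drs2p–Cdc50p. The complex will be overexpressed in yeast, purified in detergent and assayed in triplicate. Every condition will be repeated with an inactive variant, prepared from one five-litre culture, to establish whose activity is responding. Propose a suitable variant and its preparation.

**Solution**

Catalysis is our target, as binding and transfer were above. What must survive, like desensitization and linking, is production of the complex. Otherwise a lipid-sensitive contaminant accompanying it would disappear too, and its response would be mistaken for Drs2p's.

The analogy cannot pick the residue, but the behaviour of these mutants is known. Removing the phosphorylated aspartate with D560N sharply cuts expression and yield of both subunits. Choose the dephosphorylation mutant E342Q, which purifies at wild-type levels. Verify both subunits in pilot eluates from equal culture volumes, then prepare it exactly like wild type. With phosphatidylserine present, phosphatidylinositol-4-phosphate should stimulate only wild type.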